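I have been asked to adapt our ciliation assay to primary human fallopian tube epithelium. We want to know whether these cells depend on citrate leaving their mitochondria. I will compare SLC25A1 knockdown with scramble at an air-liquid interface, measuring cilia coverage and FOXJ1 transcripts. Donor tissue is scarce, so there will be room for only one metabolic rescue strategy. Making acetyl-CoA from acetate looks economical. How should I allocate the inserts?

With one chance, I should copy the rescue that works in the closest system I can point to. In primary human airway basal cells, SLC13A5 expression plus citrate brings back some of the ciliation lost to SLC25A1 knockdown. ACSS2 plus acetate takes away more of it. Since ACSS2 nevertheless increases total acetyl-CoA in those cells, a good metabolite reading would give me no assurance.

Neither result is established for the fallopian tube, so I'll need to show that citrate gets in and that differentiation responds. I'll divide each donor's cells four ways. One share gets scramble, one gets knockdown only, and two get knockdown with SLC13A5, of which one also receives citrate. The transporter-only share lets me credit any improvement to the added citrate.

I'll set aside a few cells to verify higher intracellular citrate. The rest will run for about three weeks before I score coverage and FOXJ1 mRNA. A return partway toward scramble will count as rescue. My spare inserts go to SLC13A5 and citrate.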